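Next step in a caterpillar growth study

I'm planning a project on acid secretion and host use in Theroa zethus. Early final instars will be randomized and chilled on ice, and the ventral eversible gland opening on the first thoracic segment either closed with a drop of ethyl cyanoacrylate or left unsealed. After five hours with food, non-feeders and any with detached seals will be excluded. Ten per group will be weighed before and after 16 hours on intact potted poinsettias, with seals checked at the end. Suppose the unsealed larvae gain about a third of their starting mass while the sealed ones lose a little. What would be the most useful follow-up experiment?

The growth difference would suggest that larvae need the gland's acid to feed on poinsettia, plausibly because it helps disable the latex canals. The main alternative is that cyanoacrylate near the head injures larvae or hinders feeding on any food. To explain a shift from a one-third gain to a net loss, the glue would have to stop feeding almost completely. That is unlikely in larvae that have already fed with their seals in place, and chilling is shared by both groups. A smaller handicap remains possible, since the five-hour screen shows only that they can eat.

The larger gap is that intact plants alone cannot show that latex is the obstacle. The acid might instead help by softening tissue. Removing latex pressure while leaving the leaf otherwise similar would separate these explanations and also measure any cost of the glue.

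The most useful follow-up is therefore a rescue experiment comparing sealed and unsealed larvae on intact poinsettias and on leaves whose latex canals have been drained. Excised leaves, allowed to bleed, rinsed and kept hydrated, would serve once a test nick confirms little outflow. The same screening, 16-hour weighing and seal checks should apply, with a similar drop of glue placed beside the opening in the unsealed controls. Sealed larvae will most likely grow nearly as well as controls on drained leaves while again failing on intact plants. That interaction would show that they can feed normally and need the secretion chiefly to overcome the latex defense.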